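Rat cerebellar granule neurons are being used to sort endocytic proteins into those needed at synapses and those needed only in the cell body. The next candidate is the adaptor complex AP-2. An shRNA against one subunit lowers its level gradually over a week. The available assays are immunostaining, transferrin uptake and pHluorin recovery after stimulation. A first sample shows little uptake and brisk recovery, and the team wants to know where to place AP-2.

Most people would take the lost uptake as proof of adequate knockdown and call AP-2 unnecessary for retrieval. Consider how those readings arise.

Each rate is a separate function of the remaining protein fraction, p. If uptake fails at a higher p than retrieval, every sample between the two thresholds mimics independence. Clathrin can behave this way, supporting retrieval at about a quarter of normal but not an eighth. One sample therefore cannot decide, and you need both curves.

1. Deplete to roughly 90% loss or beyond, sampling daily from 70%.
2. Calculate p as background-subtracted staining in transfected cells divided by that in untransfected neighbors.
3. Measure uptake and retrieval together, using the initial slope of (F − baseline)/(peak − baseline) for retrieval.
4. Plot both against p. Sustained retrieval establishes tolerance only to the lowest p reached.
5. Confirm any block by rescue, acid quenching and unchanged levels of other endocytic proteins.

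Even for clathrin, laboratories disagree, so determine AP-2's thresholds from your own curves.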